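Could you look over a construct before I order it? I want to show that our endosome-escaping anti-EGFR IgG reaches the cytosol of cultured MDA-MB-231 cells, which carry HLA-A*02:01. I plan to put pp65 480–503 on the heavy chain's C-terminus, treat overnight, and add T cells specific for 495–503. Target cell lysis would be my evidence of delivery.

Order 480–516 instead. With its upstream flank and nothing after the epitope, your version loads surface HLA from the medium. It triggers lysis even without the receptor or endosomal escape, so lysis alone would not demonstrate delivery.

The 13 extra native residues shut that route, making display depend on cytosolic processing while keeping killing comparable to that with free minimal peptide. Don't economize on length: tails under about seven residues abolish display, and 13–16 work best. Leave the upstream residues as they are and run your assay with the longer fusion.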